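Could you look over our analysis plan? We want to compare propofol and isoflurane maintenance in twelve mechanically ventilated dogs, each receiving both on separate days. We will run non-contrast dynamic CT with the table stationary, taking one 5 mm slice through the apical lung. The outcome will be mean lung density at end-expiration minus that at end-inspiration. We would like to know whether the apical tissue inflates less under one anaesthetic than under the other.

Your table stays still while the lung is free to slide, so the two breath phases may show different tissue. If density varies along the body axis, simple subtraction mixes inflation with that exchange.

In ventilated pigs on contrast-enhanced dynamic CT, lung midway between carina and diaphragm becomes denser towards the head. Caudal movement on inspiration therefore probably hides some of the density fall. Laboratories disagree on this pattern, and you have a different species, level and contrast protocol, so find out what your dogs do.

1. In a few dogs, acquire three adjacent 5 mm slices simultaneously during ventilation, with your planned slice in the middle.
2. Scan without contrast and segment the lung exactly as you will in the main experiment.
3. Compare mean density across the three slices, separately at end-expiration and end-inspiration. Keep the anaesthetics apart, and also separate any dogs with injured lungs.
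4. Follow a landmark, such as a vessel branch, to see whether tissue moves caudally on inspiration.
5. Calculate the fall in the middle slice as planned.

The profile and the landmark determine how you describe that fall. If density increases cranially and tissue moves caudally, it is probably a conservative estimate of the tissue's own change. A flat profile implies little bias from motion. If density decreases cranially, caudal movement may exaggerate the fall. Only the first result earns the word conservative.

Do not subtract gradient times displacement, since that adjustment has not been validated. These scans also cannot tell you whether the apex represents the whole lung.

Compare the anaesthetics on the uncorrected fall, named as a change in a fixed apical plane. If their profiles or movements differ, report that alongside the result and refrain from attributing the whole difference to inflation.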